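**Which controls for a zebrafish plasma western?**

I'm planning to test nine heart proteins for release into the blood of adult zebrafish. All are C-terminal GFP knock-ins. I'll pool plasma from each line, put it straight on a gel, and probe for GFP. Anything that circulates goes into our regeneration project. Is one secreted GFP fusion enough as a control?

Run several known plasma proteins, each tagged the way your heart proteins are. Your one fusion can tell you that the transfer and antibody worked, but you also need to know how often a circulating protein fails to show up.

In fly larvae, that happens a lot. With a few micrograms of unenriched hemolymph per lane, anti-GFP blots overlook somewhere around half or more of known circulating fusions. That number may not carry over to fish, which is why you need your own.

Put the known proteins next to plasma from untagged fish, using both your planned load and several times as much. Treat the heavier load as a test, since it might recover nothing. Count how many give a band of the right size above background, then compare your candidates at the matching load. If both groups do about equally badly, your blanks could simply be misses.

If almost every control shows at one load, work at that load and put more stock in blanks. If lots stay invisible, mark your blank candidates as undecided and try something else, such as targeted mass spectrometry, before cutting them.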